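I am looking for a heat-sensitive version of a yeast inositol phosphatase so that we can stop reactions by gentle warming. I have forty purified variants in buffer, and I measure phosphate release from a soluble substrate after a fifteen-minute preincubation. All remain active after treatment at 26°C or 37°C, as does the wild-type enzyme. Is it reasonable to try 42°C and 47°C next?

Most people would turn up the heat, and here that is right. The strategy can mislead in growth screens, where cells may compensate as they warm: some yeast boi1 mutants fail at 35°C yet grow at 37°C, perhaps by making more PI(4,5)P2. Your enzymes are purified, so no cellular response can rescue them. Preincubate at 42°C and 47°C beside wild type, going higher if necessary, then assay everything at 26°C. Choose a variant that works well untreated, loses activity after mild heating, and stays inactive once cooled.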